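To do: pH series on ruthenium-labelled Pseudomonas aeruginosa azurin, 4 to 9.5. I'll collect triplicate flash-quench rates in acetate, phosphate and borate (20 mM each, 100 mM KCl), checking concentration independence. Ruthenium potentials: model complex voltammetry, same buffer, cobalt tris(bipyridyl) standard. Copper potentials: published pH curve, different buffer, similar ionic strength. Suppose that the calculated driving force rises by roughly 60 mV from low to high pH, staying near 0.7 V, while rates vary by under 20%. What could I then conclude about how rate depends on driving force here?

Your flash-quench transient follows Cu(I) reducing Ru(III), and concentration independence supports transfer within one protein. The rate depends on electronic coupling, reorganisation energy and driving force. Near the Marcus maximum, where driving force equals reorganisation energy, it should barely change.

A flat series would also appear if the driving force never really moved, so the borrowed copper potentials deserve a look. A constant buffer offset would leave the 60 mV span intact. To erase it, your buffer would need to cause a pH-dependent shift of comparable size. That is unlikely at similar ionic strength, because the copper is buried and its pH response comes mainly from protein protonation. Labelling could alter that response somewhat, particularly if it occupies a titrating histidine, but I would expect roughly 10 to 20 mV of uncertainty, which loosens the interpretation without reversing it.

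The other question is whether you would have noticed a real dependence. At room temperature, a reorganisation energy of 0.8 eV predicts about a 16% increase between 0.67 and 0.73 V. A value of 1.0 eV predicts about 40%, and 1.2 eV about 60%. Your range can therefore distinguish a nearly activationless reaction from one well down the normal side. Changes in coupling or reorganisation with pH could conceal such a slope, but they would have to cancel it fortuitously, and azurin's copper site and fold change little over this range.

You could conclude that the rate is only weakly dependent on driving force near 0.7 V, as expected for nearly activationless transfer. Assuming constant coupling and reorganisation, the data are consistent with a reorganisation energy of roughly 0.6 to 0.85 eV, somewhat wider once potential errors are included. They would not locate the maximum precisely or imply independence of driving force outside this narrow window.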